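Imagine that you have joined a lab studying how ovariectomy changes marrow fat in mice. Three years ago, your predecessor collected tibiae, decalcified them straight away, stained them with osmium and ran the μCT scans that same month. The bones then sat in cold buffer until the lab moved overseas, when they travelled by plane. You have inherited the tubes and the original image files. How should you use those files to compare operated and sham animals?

Analyse them in the ordinary way. Outline the marrow, apply the same threshold throughout, convert voxel counts to volumes and compare proximal, distal and total fat between groups.

Why might you have hesitated? Tibiae that have been kept for years and flown sometimes burst along the proximal shaft, and the lost marrow can mask a real effect. But look at the order of events. These images were captured before either the wait or the journey. Whatever has happened inside those tubes since then cannot alter the files, so it gives you no reason to drop an animal.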